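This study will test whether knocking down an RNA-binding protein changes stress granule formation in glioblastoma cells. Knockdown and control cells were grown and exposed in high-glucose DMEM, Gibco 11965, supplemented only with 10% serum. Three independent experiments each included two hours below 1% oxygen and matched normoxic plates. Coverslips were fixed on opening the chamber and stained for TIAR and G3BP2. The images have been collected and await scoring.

Granule counts after acute hypoxia can depend on the exposure medium, because sodium pyruvate can prevent assembly. That concern arises with Neurobasal, DMEM/F12 and the many DMEM formulations containing 1 mM pyruvate, and it calls for a change to pyruvate-free medium about an hour before exposure. The formulation used here contains no sodium pyruvate, and 10% serum is compatible with the assay. We will therefore analyze the existing images as usual, with no repeat in another medium.

A scorer blinded to condition will examine about ten fields and at least 100 cells per condition in each experiment. A granule will be defined as a cytoplasmic focus positive for both markers, using the same thresholds throughout. The primary outcome will be the percentage of positive cells, and the secondary outcome will be granules per positive cell.

For each experiment, we will subtract the normoxic percentage from the hypoxic percentage and compare that increase between knockdown and control. We will report the mean difference and its confidence interval, treating experiments as the replicates.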